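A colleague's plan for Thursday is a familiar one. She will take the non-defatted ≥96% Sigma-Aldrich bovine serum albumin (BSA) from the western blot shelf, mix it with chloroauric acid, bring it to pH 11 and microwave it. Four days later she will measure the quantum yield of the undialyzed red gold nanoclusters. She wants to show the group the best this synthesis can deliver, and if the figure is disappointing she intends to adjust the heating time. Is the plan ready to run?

The protein needs changing first. Under these conditions, her ≥96% BSA gives a quantum yield roughly 30% below that of non-defatted ≥98% BSA. Which component causes the loss is unknown, but adjusting the microwave would leave its source in every tube.

If she simply wanted a powder to use as supplied, non-defatted ≥98% would be the right purchase. Since she wants the best figure, she should use defatted ≥98% BSA with six equivalents of palmitic acid, which improves on the defatted protein alone by about a quarter.

Working in deoxygenated deionized water, she should stir 1 mL of 40 mg/mL BSA hard with 1 mL of 10 mM chloroauric acid for 90 seconds, then for 90 more with 0.2 mL of 1 M sodium hydroxide. Ten seconds at 150 W, 20 minutes on the bench and storage at 4 °C complete the preparation. Her day-four reading can stay.

On Thursday she should open defatted ≥98% BSA and add 62 µL of 15 mg/mL palmitic acid in ethanol just ahead of the gold.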